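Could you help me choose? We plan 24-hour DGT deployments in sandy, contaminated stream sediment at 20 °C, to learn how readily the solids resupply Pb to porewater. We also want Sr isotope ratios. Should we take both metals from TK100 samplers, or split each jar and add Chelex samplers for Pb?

Reply: One of your binders gives something back for whatever it takes. When that happens against a small volume of still material, the sampler can change the supply it is meant to measure.

TK100 trades protons for cations, and sand may have little capacity to neutralise them. Acid could loosen sorbed Pb, making a sluggish sediment look like a generous source. In soils, TK100 gives about three to ten times the Chelex result, probably for this reason. In sediment, that is a suspicion to test.

So split the jars and deploy both resins under identical conditions. For each, divide the DGT Pb concentration by the porewater concentration to get R. If TK100 is clearly higher, base your account of resupply on Chelex. Take the Sr isotope ratios from TK100, since Chelex retains Sr poorly.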